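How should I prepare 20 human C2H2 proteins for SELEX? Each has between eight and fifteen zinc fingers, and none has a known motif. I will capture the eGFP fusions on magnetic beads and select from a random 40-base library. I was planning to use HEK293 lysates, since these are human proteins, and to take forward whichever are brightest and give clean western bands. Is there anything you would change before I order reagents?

Make them in wheat germ extract, using an SP6 vector with N-terminal eGFP and 5 µL of coupled transcription-translation reaction per selection per cycle. Expect motifs for around half, roughly three times what human lysate gives, while E. coli-based translation tends to do worse still. That advantage is approximate, and you can check it with matched constructs in one batch. Don't choose by brightness or bands, since failed preparations commonly have both. Use those checks only to spot absent expression, judge success by reproducible motif enrichment, and save HEK293 for rescuing failures.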